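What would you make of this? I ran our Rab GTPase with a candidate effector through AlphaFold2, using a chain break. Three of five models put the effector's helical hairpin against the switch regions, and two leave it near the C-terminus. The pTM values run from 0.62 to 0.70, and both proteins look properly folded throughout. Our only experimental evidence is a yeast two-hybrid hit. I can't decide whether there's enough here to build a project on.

I'd say there is enough for a month or two of focused testing, but not yet for a whole project. The switch-region pose is the better bet, because many Rab effectors bind there through a pair of helices. The C-terminal tail is flexible, so contacts there are more likely to be a default placement.

Three out of five is weak evidence, though. The models aren't independent, and AlphaFold may favour a familiar Rab binding mode even for a non-partner. Your pTM values could largely reflect two well-folded chains.

I'd first spend a day on the prediction:

- Inspect the predicted aligned error between chains. Values below about 5 to 10 Å between hairpin and switches would be encouraging, whereas values above 20 Å mean the placement is essentially a guess.
- Rerun with AlphaFold-Multimer, using five seeds, the Rab without its hypervariable tail, and the hairpin domain. Look for convergence and ipTM approaching 0.8. AlphaFold 3 also lets you include GTP and magnesium.
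- Compare the pose with solved Rab–effector complexes, checking for active switch conformations and contact with the conserved aromatic triad.

The deciding experiment is nucleotide dependence, since a true effector should prefer the GTP-bound form. The quickest version uses your existing two-hybrid system with the GTP-locked Q-to-L mutant and the inactive S/T-to-N mutant, both lacking the prenylation cysteines. Confirm expression, because the inactive mutant can be unstable.

Then do a pull-down with purified GST-Rab loaded with GppNHp or GDP. Exchange with excess nucleotide in EDTA, then add excess magnesium and keep about 5 mM throughout. Include a known effector if you have one.

If binding favours the active form and a mutation in the predicted hairpin interface removes it, I'd commit and move on to localisation in cells. Equal binding to both forms suggests a different kind of partner or stickiness. If purified proteins don't bind, try co-immunoprecipitation before dropping it.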